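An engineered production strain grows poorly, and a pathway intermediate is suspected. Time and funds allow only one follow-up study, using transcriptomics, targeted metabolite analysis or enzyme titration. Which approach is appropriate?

Choose targeted metabolite analysis, because it directly tests whether the suspected intermediate accumulates and can locate the bottleneck.

1. Compare the producer with an empty vector control and, if possible, low and high induction, using at least three biological replicates.
2. Sample before and during the slowdown, since accumulation that comes first is more persuasive.
3. Filter cells rapidly and extract in cold solvent, commonly 40:40:20 acetonitrile, methanol and water. Keep the medium too, as intermediates often leak.
4. Measure the intermediate, its neighbors, the product and relevant cofactors against authentic standards. Check spike recovery first, and derivatize reactive aldehydes immediately.

If accumulation tracks poor growth, strengthen the consuming step or weaken the producing one. That pattern supports toxicity without proving it, so add a few flasks of the parent dosed with the intermediate if it can enter cells. If nothing accumulates, suspect expression burden or depletion of a precursor or cofactor.

Enzyme titration is the better choice when the intermediate is too unstable to measure, or when tunable constructs already exist and you mainly need a fix. Transcriptomics suits cases with no specific suspect, and here would probably show a general stress response.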